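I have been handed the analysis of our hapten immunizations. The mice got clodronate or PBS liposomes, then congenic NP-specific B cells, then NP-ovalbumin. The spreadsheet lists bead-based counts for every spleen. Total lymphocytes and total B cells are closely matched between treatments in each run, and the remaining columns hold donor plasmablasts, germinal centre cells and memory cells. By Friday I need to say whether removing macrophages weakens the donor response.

Most people would start by comparing donor cells per spleen, and that is my inclination too. Before I do, what could make it misleading? Clodronate sometimes removes a large part of the splenic B cell population, and the deficit can outlast a wait of a week or more. If donor cells disappear along with everything else, every subset looks poorly primed. In that case I would express each one as a percentage of that spleen's B cells and describe the general loss on its own.

Reports of that loss are inconsistent across labs, so our own totals have to decide the matter. They match between treatments in every run. A change in count equals the change in pool size times the change in frequency, and my first factor is about one. Dividing by it would tell me nothing new.

I will therefore use absolute counts. I will log-transform them, compare treatments with run as a blocking factor, and show one point per mouse. The B cell totals will go alongside so that readers can verify my reasoning.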